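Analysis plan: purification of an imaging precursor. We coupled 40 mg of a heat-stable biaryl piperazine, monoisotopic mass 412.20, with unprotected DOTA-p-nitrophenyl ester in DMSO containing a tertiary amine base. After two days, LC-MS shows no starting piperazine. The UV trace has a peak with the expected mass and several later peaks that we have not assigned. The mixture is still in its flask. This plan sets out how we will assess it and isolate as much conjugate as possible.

We will assign the later peaks before purifying, because they may be conjugate carrying one to three extra p-nitrophenyl groups on the chelator. Immediate HPLC would discard this material, whereas heat converts it into product.

1. Search for neutral masses of 412.20 + 386.18 + 121.02n. The product is 798.38, and the adducts are 919.40, 1040.42 and 1161.44.
2. If any adduct is present, stir the mixture at 70 °C for 3 hours. Do not concentrate or acidify first, since losing base should slow cleavage. If none is present, skip heating.
3. Analyze a cooled sample, looking for loss of adducts and growth of product. If adducts remain, keep heating with hourly checks, and stop at any sign of degradation.
4. Cool, remove the solvent and purify on C18 with water/acetonitrile containing 0.1% TFA. Freeze-dry fractions that are at least 95% pure and free of adducts and metal complexes.

The size of the gain is not established, so we will compare product areas in equally diluted samples taken before and after heating.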